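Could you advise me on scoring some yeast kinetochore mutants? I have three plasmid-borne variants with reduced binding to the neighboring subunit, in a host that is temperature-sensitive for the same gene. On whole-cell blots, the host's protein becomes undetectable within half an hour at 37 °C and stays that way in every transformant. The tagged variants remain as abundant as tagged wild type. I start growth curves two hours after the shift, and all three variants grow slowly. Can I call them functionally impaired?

Yes, at 37 °C. The time to hesitate is when a heat-inactivated protein stays in the cell. It can then keep the partner away from a weak binder, exaggerating a defect, or conceal one by forming mixed assemblies with the mutant. Reports of these effects are mixed, so each allele deserves a check. Your blots supply it: the host protein has disappeared well before you begin measuring. You have no need to build another strain.

Go ahead with ordinary complementation. Grow several independent transformants of each variant beside wild-type and empty-vector controls, using the same medium and starting density. Fit the natural logarithm of optical density against time over the exponential phase. Divide each slope by the wild-type slope, and report that ratio with its spread among transformants.

State that the variants support growth poorly at 37 °C despite normal abundance, and show the blot beside the curves. Keep the temperature in the claim, since these measurements do not tell you how the variants perform in cooler cultures.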